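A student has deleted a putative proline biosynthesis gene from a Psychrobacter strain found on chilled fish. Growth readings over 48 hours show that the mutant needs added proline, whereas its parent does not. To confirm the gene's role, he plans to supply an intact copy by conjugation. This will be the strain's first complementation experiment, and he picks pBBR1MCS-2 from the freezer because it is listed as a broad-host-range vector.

Cloning straight into that vector is customary, but its label does not guarantee replication in Psychrobacter.

**1. Which backbone should he start with, and why?**

He should use a shuttle with a native Psychrobacter replicon, an E. coli origin, a selectable marker and an origin of transfer. Delivered DNA must be copied as cells divide, and a native replication module can make this possible where pBBR1 alone fails. Optimizing conjugation cannot do that.

**2. Is plain pBBR1MCS-2 ruled out?**

No. Outcomes vary from one laboratory to another for unknown reasons, and it works in at least one strain. He should mate the plain and shuttle versions, both empty, into his mutant on medium containing proline and compare transconjugants per recipient. If only the shuttle succeeds, replication is the likely obstacle. If neither succeeds, he should first verify transfer into a permissive host.

**3. When is he ready to clone?**

He is ready once purified transconjugants yield intact plasmid and most colonies remain resistant after 48 hours of growth without selection.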